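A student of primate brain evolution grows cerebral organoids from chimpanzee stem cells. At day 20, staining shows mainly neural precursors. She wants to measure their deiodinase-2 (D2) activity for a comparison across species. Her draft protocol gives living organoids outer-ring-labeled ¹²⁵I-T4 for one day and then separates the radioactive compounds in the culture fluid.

**1. Would a missing T3 peak show that these organoids lack D2?**

No. Fluid reveals only T3 that survives and is exported. Deiodinase-3 can break it down, and precursors may also trap it. Trapping remains hypothetical, and she cannot assume how chimpanzee tissue behaves, so she should check any negative against broken cells.

**2. How should she rewrite the protocol?**

She should sonicate age-matched pools on ice and add 10 nM unlabeled T3, which competes with the radioactive product for deiodinase-3. A reasonable pilot uses 50–100 µg protein, 20 mM dithiothreitol, 1 nM T4 and 100,000 cpm of newly purified tracer in 200 µL phosphate-EDTA-sucrose buffer. After 1–3 hours at 37°C, she extracts the complete mixture with two volumes of cold methanol and chromatographs the supernatant. Tissue-free tubes supply the background.

**3. What number can she compare across species?**

She can compare enzyme capacity, calculated as 2 × background-corrected fraction of counts in T3 × pmol T4 ÷ (mg protein × hours). Doubling covers label released as iodide. All samples need identical T4 concentrations, linear product formation and under 20% substrate consumption.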